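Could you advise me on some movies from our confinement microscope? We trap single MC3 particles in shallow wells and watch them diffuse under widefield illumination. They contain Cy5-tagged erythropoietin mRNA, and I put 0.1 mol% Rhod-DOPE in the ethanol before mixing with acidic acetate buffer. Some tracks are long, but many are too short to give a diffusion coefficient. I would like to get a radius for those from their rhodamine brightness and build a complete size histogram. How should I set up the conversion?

Expect the conversion to need a cube root. A square root would suit a dye confined to the shell, but premixed Rhod-DOPE tends to follow volume in these particles. The probable reason is that MC3 is cationic in your acetate buffer and gathers the anionic dye into the interior, just as it gathers RNA. A particle with twice the radius is then eight times brighter, and a square root would make it look 2.8 times as large.

Calibrate the exponent with your long tracks.

1. Obtain each hydrodynamic radius from r = kT/(6πηD), where η is viscosity and D is the diffusion coefficient, corrected for drag from the well walls.
2. Take background-subtracted intensities from early frames, before much bleaching, and correct for uneven illumination. Widefield excitation needs no evanescent correction.
3. Put particles without Cy5 in their own group.
4. Fit log rhodamine against log radius to get slope b, and do likewise for Cy5 to get a. Volume gives about 3 and area about 2. An RNA-free outer layer can lift a slightly above 3.
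5. Plot log rhodamine against log Cy5, which bypasses noisy diffusion estimates. If loading is uniform, a slope of 1 indicates volume and 2/3 indicates surface.
6. Repeat with a fluorescent PEG-lipid batch, which should return b near 2.
7. Convert the short tracks using r = r₀(I/I₀)^(1/b), where r₀ and I₀ are a point on your rhodamine calibration line.

If you later normalize the cargo, its ratio to rhodamine changes as (r₂/r₁)^(a−b), so it should hardly vary across your histogram.

Please do run the calibration. Volume scaling is supported only for MC3 formulations with radii around 70–80 nm, and the dye's location is deduced from that scaling.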